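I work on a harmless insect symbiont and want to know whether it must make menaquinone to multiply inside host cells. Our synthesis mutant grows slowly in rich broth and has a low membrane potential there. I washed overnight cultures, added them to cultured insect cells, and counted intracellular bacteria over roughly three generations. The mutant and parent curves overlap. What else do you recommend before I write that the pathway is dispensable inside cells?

Overlapping curves can arise when bacteria enter with menaquinone already in their membranes. Broth can provide it, washing does not extract it, and each molecule works repeatedly. The broth defect does not exclude this, because demand inside a cell may be lower.

The essential change is to your preculture. Confirm that the mutant requires menaquinone in defined medium, then titrate down to a dose that caps yield without killing cells. Raise both strains at that dose and at a generous one. Test all four inocula with and without menaquinone in the assay, working out that rescue dose separately because it may be much higher.

Count just after entry, score entry separately, and calculate doublings as log2(final count/post-entry count). Run longer to catch a plateau.

A rescuable defect confined to the depleted mutant suggests that synthesis is needed. Sustained growth matching the parent would justify your claim. Evidence for this masking comes from one species and was inferred from growth, so let these controls decide for your symbiont.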